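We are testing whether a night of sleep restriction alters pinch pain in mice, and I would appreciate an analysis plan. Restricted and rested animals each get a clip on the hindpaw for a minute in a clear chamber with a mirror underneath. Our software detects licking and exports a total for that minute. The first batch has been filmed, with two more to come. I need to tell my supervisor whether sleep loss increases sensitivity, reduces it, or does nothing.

The standard analysis compares licking totals, but it can mistake worse pain for less. An intensely reacting mouse may spend the minute shaking its foot instead, and your software would score it as quiet.

Annotate shaking as carefully as licking, by hand if necessary, taking each episode's first and last frame to obtain seconds and bout counts. Do this before the pinch, throughout it, and for a standard period afterward. Allow five minutes initially, checking that rested mice recover sooner, and film the remaining batches accordingly.

Declare shaking duration during the pinch, licking during the pinch, and licking in recovery as your primary results. If restricted mice shake longer and their licking persists into recovery, tell your supervisor that the response increased, even if the exported total went down. Report a reduction only when no other pain behavior fills the gap and an open-field test shows normal movement, which matters in sleepy animals.

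This pattern is not established for sleep loss, so examine each animal's timeline and repeat the comparison with a different sustained stimulus.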